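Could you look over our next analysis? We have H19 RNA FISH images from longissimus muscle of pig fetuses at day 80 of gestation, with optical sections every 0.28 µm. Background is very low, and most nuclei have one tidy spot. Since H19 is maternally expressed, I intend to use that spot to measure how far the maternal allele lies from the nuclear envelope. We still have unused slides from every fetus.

Hold off on calling those spots the maternal allele. In fetal pig muscle, expect roughly three quarters of single H19 spots to lie away from both gene copies. Your current images give RNA positions only, and there is no known inward or outward bias to correct for.

1. On spare slides, hybridize biotinylated probes to H19 RNA and, separately, nascent IGF2 RNA, without denaturing. Include RNase controls and develop with tyramide.
2. Permeabilize briefly again, denature, and add a differently coloured DNA probe for the IGF2/H19 region.
3. In nuclei with two DNA signals, find each RNA spot's distance to the closer one, centre to centre: d = √(Δx² + Δy² + Δz²). Report the distribution and the share within about 1 µm, keeping nuclei with multiple spots apart.
4. If H19 is often distant, as expected, give it up as a tag. Assigning it to the closer locus could select the wrong parent's copy.
5. If IGF2 stays at its locus, and its paternal expression is independently established for your material, let it mark the paternal region. Measure envelope distance from the other DNA signal, which is presumably maternal.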